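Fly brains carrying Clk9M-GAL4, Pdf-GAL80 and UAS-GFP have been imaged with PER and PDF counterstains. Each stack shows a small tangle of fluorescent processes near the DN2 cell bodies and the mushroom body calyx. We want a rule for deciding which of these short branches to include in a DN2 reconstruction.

Start with how a cell becomes fluorescent: enough GAL4 must escape repression. That probably depends on relative GAL4 and GAL80 levels, so expressing the gene behind a GAL80 promoter cannot guarantee silence. Whole groups may escape.

Let P contain all the parent driver's cell types, and S those observed to lack GFP in counterstained brains. The candidates are C = P − S. Substituting "all PDF cells" for S assumes the repression we need to verify. Thus s-LNvs remain candidates until seen to be dark. DN1as also belong, because this genotype sometimes labels them.

The image F is the union of all labeled arbors. Identify each brain's labeled somata by position and staining, then let U be the fibers compatible with the known anatomy of the unwanted cells present. It follows that:

Provisional DN2 branches = F − U.

This subtraction also removes DN2 fibers running inseparably within U, so those stretches stay unassigned. It fails if the neighbors' anatomy is unknown, and is unnecessary if DN2 is verifiably alone. Since anything omitted from U gets credited to DN2, confirm branches and endpoints with an independent, narrow driver, checked likewise.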